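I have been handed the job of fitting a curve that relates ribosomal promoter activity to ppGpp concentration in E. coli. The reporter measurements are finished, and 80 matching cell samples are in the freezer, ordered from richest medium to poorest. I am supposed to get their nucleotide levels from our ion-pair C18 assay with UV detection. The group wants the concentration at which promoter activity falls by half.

My fitted value will inherit any error in the concentration axis. ppGpp can develop a flat component beside its sharp peak after 30–50 injections, long before the column wears out. Running in freezer order and integrating the sharp part would shrink the highest concentrations and make repression look too sensitive.

I will randomize the order, but I also need to remove the presumed cause, bound divalent metals. After checking the column's pH rating, I will schedule 20–30 mL of 50 mM EDTA, pH 8.0, every 20 injections. It needs 5% acetonitrile on either side, 20 mL before and 30 mL straight afterward, followed by organic cleaning and ion-pair re-equilibration. Nobody has established the size of the undercount, so I cannot correct it afterward. A ppGpp standard every ten runs will tell me whether I am washing often enough.

The rich-medium end worries me too, since basal ppGpp may be invisible regardless. If low-level spikes are not measurable in extract, I will obtain ppGpp by strong anion exchange. I will fit only after dividing by ppGpp's own extraction recovery.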